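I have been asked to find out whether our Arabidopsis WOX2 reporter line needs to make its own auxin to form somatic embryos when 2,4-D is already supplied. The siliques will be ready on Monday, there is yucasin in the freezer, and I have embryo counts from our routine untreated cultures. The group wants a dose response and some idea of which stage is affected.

My first thought was to dissect onto the treatment plates, but yucasin can kill every freshly isolated embryo. I would then have a zero that says nothing about development, however good the controls looked. That warning comes from a single laboratory and has no established mechanism, but the precaution costs little. I will give everything one day without inhibitor.

On Monday, day 0, I will put all the bent-cotyledon embryos on solid B5 containing 2% sucrose and 4.5 µM 2,4-D. On Tuesday, I will distribute them onto that medium with 0, 50, 100 or 150 µM yucasin, all at 0.1% DMSO. The controls get moved too, so handling is equal. Doses of 10–20 µM are unlikely to lower yield with 2,4-D present.

My score sheet needs separate columns for survival and growth, filled in throughout. The useful dose is one where explants live but make fewer embryos.

Have I missed the event by waiting? WOX2 normally shows faintly in the cotyledons on days 6–7 and brightens a day or two later, so the drug arrives about five days ahead. I will image on days 5–9. If the signal comes up and then fades, that favors a role in maintaining embryo identity. I still could not exclude a contribution to initiation from residual synthesis or from Monday's auxin.

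On day 14, everything goes onto half-strength MS with 1% sucrose and no 2,4-D, and I will count on day 21. For any empty plate, I will check the treatment start and look for bleaching and arrest before interpreting it.

Finally, I will test specificity with L-kynurenine and with IAA added back. Both need titrating, because the amounts used in AHL15-induced cultures, 20 µM inhibitor and 12–500 nM IAA, belong to a more sensitive system.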